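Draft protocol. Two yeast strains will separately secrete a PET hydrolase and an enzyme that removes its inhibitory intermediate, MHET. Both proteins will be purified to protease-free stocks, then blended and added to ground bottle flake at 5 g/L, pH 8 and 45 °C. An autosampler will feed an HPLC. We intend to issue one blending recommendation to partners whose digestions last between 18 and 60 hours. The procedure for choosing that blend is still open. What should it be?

Comments. Yeast proteases would ordinarily be the first worry, but these stocks are free of them. What stands out is that a single recipe must cover a more than threefold range of reaction times. When a component prevents a slowly growing problem, its benefit grows slowly too, although any drag it imposes may be there from the first minute. The best amount then depends on when the reaction stops. A blend chosen for clearing MHET at 60 hours could leave your 18-hour partners worse off than with no helper, while an early test could deny the others a real gain.

On dilute PET powder, free MHET hydrolase can slow depolymerization even at low doses. Conversion can decline with dose at one day, behind improving purity, and peak at an intermediate dose only at about two. This isn't seen consistently across laboratories, and your proteins and loading need their own test.

1. At constant PET hydrolase, prepare helper-to-hydrolase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1 on 5 g/L flake.
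2. Sample at 18, 24, 36, 48 and 60 hours.
3. Sum the moles of terephthalic acid, MHET and the diester BHET, reporting purity separately.
4. Express each sum relative to the helper-free reaction at that time, and note when, if ever, it exceeds one.
5. Repeat the series, and if the winning ratio shifts with time, issue a table of blends by digestion length.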